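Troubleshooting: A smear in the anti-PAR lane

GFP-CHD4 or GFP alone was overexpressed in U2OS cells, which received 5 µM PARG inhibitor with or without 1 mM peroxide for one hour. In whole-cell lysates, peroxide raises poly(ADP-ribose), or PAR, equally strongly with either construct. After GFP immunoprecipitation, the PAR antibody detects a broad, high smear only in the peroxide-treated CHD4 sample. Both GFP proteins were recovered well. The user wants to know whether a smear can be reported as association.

**Diagnosis.** Nothing here indicates a fault. PAR chains vary in length and are attached to proteins of different sizes, so they normally run as a smear.

**When this assay misleads.** Co-immunoprecipitation becomes unreliable when the overexpressed bait keeps cells from producing PAR. Excess CHD6, a relative of CHD4, has that effect, probably by altering antioxidant defenses. The eluate can then be blank for lack of polymer, despite PARG inhibition. Your whole-cell lysates exclude this problem, because the CHD4 cells responded to peroxide as strongly as the GFP cells did.

**Action.** Accept the usual reading and repeat the same immunoprecipitation with independent transfections. Present the lysates beside the eluates, and include the GFP blot to document bait recovery. The clean GFP-only eluate argues against PAR sticking to the tag or resin. There is no need to switch to beads coated with PAR.

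**Reporting.** State that CHD4 associates with PAR in extracts of peroxide-treated cells. A partner protein could carry the polymer, so reserve any claim of direct binding for experiments with purified CHD4.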